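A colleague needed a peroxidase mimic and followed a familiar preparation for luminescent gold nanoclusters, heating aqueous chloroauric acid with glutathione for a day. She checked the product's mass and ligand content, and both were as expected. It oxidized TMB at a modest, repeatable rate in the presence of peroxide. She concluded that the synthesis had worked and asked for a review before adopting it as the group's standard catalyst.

Her checks show that she made clusters, but they cannot show that she made the most useful ones. Left alone, this mixture reacts at about pH 2. Growing it near pH 10 should yield a catalyst around thirtyfold faster, with much the same mass and ligand content. Adopting her preparation would therefore give up most of the available activity.

She should repeat it with final concentrations of 2 mM gold and 3 mM glutathione, adding NaOH to 14 mM and verifying pH 10 before the heat goes on. After 24 hours of stirring at 70 °C, she should exchange the product into phosphate-buffered saline using 10 kDa filters. A small unadjusted batch should be made alongside it, as the size of the benefit is not widely confirmed.

Both products belong in an acidic assay, at about pH 3 with TMB and 1 M peroxide. She should match their gold concentrations and choose by initial slope at 652 nm after subtracting a cluster-free blank. A disappointing gain calls for rechecking the growth pH and varying the NaOH dose.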